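An amyloid researcher would naturally assume that whatever disappears when cluster formation on fibrils is inhibited was made on fibrils. But the clusters are detected by the leaks they cause in vesicles, and an inhibitor can also neutralise finished ones. Clusters made from free protein then get the wrong origin.

Similarly, the binding of a labelled antibody fragment is called receptor-specific if unlabelled fragment removes it. Attach a cell-penetrating peptide, and binding to nominally receptor-free cells can fall too, possibly through lost nonspecific contacts. Both subtractions credit one target with two effects.

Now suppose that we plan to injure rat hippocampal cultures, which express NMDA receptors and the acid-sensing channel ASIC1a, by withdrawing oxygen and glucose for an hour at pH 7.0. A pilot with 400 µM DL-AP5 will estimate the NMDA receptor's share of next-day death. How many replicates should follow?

Our sample size rests on a difference made by one drug, and that difference includes everything the drug touches. AP5 is our inhibitor, death our signal, and ASIC1a the neighbouring process. Here, though, the neighbour is stimulated, so protection could shrink, and we might buy many replicates of a biased answer. That cancellation is plausible but unproven, and needs checking in these cultures.

What is known is that the L-isomer in DL-AP5, like glutamate, potentiates ASIC1a near pH 7.0. Run the pilot with 50 µM pure D-AP5. Even blockers without that action can raise extracellular glutamate during deprivation and worsen ASIC-dependent death, so measure glutamate, and compare vehicle and D-AP5 with and without the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL. Calculate your replicates from those four groups.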